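When part of a model is locked at the wrong setting, the adjustable parts make up the difference.

Surgeons mapping a fluorescent tumour marker meet this when stray lamp light makes the background rise with wavelength. If the software allows only a falling background, that light spills into the marker estimate and the leftover error, widening uncertainty and probably understating faint signals.

Physicists meet it when a stepped film of long-chain polymer flattens on a nonstick coating. Sliding speeds the flow, so a model that forbids sliding makes the polymer seem several times runnier than it is, while fitting well. In both fields, an untested assumption alters the number being sought.

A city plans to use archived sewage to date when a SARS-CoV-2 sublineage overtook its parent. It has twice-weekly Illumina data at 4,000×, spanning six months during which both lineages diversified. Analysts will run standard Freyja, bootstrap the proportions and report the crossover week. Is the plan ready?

The locked setting here is Freyja's barcode, the single list of mutations representing each lineage. Later mutations are left out, like the stray light and the sliding, and lineage shares must compensate, like marker level and viscosity. Parents carrying the child's mutations could bring the apparent takeover forward, though the actual direction depends on what circulated.

The plan needs changing, because barcodes can shift abundance between close relatives despite ample depth and tight bootstrap intervals. One extra parameter won't suffice, since many genomes are missing. Use WEPP to select individual genomes from the full mutation-annotated tree for those months, including inferred ancestors. Fit their proportions, add them up by lineage, and read the crossover from those totals.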